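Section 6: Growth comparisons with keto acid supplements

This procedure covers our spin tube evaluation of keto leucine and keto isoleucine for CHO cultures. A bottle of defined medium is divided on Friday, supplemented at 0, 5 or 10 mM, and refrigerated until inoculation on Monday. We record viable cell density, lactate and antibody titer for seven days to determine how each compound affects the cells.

The natural first move is to match pH and osmolality and compare growth with the unsupplemented tube. That leaves riboflavin uncontrolled. Keto isoleucine at 10 mM may remove more than half before inoculation, and keto leucine may also speed its breakdown. The evidence is limited, so check our medium directly.

1. Quantify riboflavin in every finished medium on Friday and Monday, because cells receive only what survives. Use standard addition so that ion suppression is not read as loss.
2. Measure the vitamin itself. Its breakdown products may be undetectable, and thiamine is no proxy because it stays level despite forming adducts.
3. Incubate and assay cell-free tubes alongside the cultures, so that chemical loss is not counted as consumption.
4. If losses exceed assay variability, try supplementing on Monday and excluding light. Assay again, since neither remedy is proven.
5. Wherever riboflavin stays low, include tubes with it restored. It supports respiration, so a growth or lactate difference that disappears on restoration points to the vitamin.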